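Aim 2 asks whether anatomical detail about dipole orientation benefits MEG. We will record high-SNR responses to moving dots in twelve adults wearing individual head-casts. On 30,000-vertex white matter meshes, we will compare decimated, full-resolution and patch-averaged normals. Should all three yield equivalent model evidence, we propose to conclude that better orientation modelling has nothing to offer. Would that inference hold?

Many reviewers would ask whether head movement could blur the comparison, but the casts take care of that.

My concern is the narrow spread of the alternatives. When a factor is varied over less than the detectable range, it looks irrelevant even if it matters greatly. Your two refinements each lie some 10° from the decimated normals, and simulations suggest that MEG needs some 15° to notice. I expect neither refinement to improve fit, probably for that reason, and you would be abandoning orientation modelling after barely varying orientation.

Please add link vectors, drawn from each white vertex to the corresponding pial vertex. These differ from white-surface normals by some 25° and, on the modest evidence available, improve fit in most people. Preserve the vertex pairing through decimation, recompute the lead fields, and report each candidate's mean angle from the baseline beside its free energy difference. Treat a gain above 3 as better fit, without claiming that it reveals the true direction of the columns.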